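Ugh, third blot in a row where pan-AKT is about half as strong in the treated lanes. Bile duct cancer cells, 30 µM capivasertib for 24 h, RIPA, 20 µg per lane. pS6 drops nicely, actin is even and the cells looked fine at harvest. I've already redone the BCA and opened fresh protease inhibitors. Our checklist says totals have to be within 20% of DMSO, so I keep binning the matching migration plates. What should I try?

Stop binning the plates. Sustained, high-dose capivasertib can lower total AKT itself. With even actin, falling pS6 and three matching results, that is the likeliest explanation, so your 20% rule probably rejects successful treatments.

Ask to change the checklist to reduced pS6, confirmed with pPRAS40 Thr246, even actin or total protein, and good measured viability. Allow lower total AKT without requiring it, since it varies between lines. Set limits from your three blots and DMSO variation before scoring more migration. Normalise any pAKT to actin, as halving total AKT alone doubles pAKT/total.

- 30 µM risks off-target effects even when the blot passes. Compare 1, 3, 10 and 30 µM at 2 and 24 hours, and use the lowest effective dose for migration.
- Capivasertib usually hyperphosphorylates AKT, which can weaken binding of some C-terminal pan-AKT antibodies. To check, use an antibody against another region, or treat the membrane with lambda phosphatase. Recovery points to epitope masking.
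- Less likely, AKT is staying in the RIPA pellet, which hot SDS lysis would reveal.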